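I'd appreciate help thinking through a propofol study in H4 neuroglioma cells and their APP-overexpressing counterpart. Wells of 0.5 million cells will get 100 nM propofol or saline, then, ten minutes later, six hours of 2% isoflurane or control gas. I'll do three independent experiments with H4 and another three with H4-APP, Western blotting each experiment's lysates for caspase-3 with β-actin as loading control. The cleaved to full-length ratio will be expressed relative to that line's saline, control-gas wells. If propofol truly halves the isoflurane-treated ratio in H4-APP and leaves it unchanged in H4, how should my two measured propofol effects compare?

The quantity to follow is the caspase ratio with propofol plus isoflurane divided by the ratio with isoflurane alone, within each experiment. Because the lines are treated and blotted separately, run differences could conceivably masquerade as a line difference. However, exposure, antibody strength and transfer efficiency mostly multiply all the ratios on a blot by a common factor, which cancels. The saline, control-gas normaliser cancels too, as does β-actin. A false twofold contrast would require a bias that repeatedly singled out the propofol lanes in one line, and separate runs provide no obvious source of one.

The treatment materials could also do more than intended. Propofol binds serum protein and sorbs to plastic, lowering its free concentration, but both lines face similar losses, and the stipulated halving already reflects the dose delivered. Saline does not match a lipid vehicle, but reaching 100 nM from a 1% emulsion takes roughly a 500,000-fold dilution, leaving too little lipid to sequester isoflurane appreciably. Drying and pH shifts from the gas are shared by the wells being compared.

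Harvesting and detection come last. Rinsing can remove detached apoptotic cells, and a saturated full-length band or a cleaved band near background can distort the ratio. Erasing a halving would take severe losses or poor quantification. After only six hours, detachment should be limited, and collecting floating cells and using linear exposures are ordinary precautions.

The measured effects should therefore follow the true ones: about 0.5 in H4-APP, a 50% reduction, and about 1.0 in H4, no reduction. For illustration, an H4-APP value of 3 times control would fall to about 1.5, while an H4 value of 1.2 would stay near 1.2. Three experiments per line will leave scatter around those figures, but running the lines separately should not systematically create or hide the difference.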